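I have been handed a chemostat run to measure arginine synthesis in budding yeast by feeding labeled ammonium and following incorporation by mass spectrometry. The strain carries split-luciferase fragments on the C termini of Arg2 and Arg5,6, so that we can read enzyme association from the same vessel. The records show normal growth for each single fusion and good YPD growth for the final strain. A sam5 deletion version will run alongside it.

My feed contains no arginine, and nothing in these records shows that the final strain can make any. YPD supplied it throughout construction. C-terminal tags on these two proteins can be harmless apart and cause auxotrophy together, in which case my vessel would wash out.

I am tempted to argue that Arg5,6 gets cleaved, leaving the fragment on the reductase and Arg2's partner, the kinase, untouched. But the pair can fail despite that, possibly by weakening a larger assembly. Knowing who binds whom will not clear it. The evidence is only plate growth in one prototrophic background, and luciferase fragments may behave differently, so I will assume a requirement and check.

I need eight strains: untagged, each single and the double, in both genotypes. The mutant cannot stand in for the wild type, because deleting SAM5 can lift this auxotrophy. It can also make tagged Arg7 with Arg5,6 fail, so switching reporters would need fresh testing.

I will wash the cells, bring them to roughly OD 0.5, and spot tenfold dilutions on rich medium, minimal medium, and minimal medium plus 1 mM arginine. If just the double fails and arginine restores it, the fault lies in this pathway. Should only a full amino acid mix help, I will drop each component in turn and then verify that the required ones are enough together.

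Next come flasks of minimal medium, where doublings equal log2(final OD / starting OD). Stored nutrients might buy one or two, so I want continued growth after redilution before inoculating the chemostat. I will confirm the outcome with independent isolates.

If the pair fails, I will not add arginine to the feed. That would repress and inhibit the synthesis I am measuring and leave the defect intact. I can measure labeling in separate single-tagged strains, while the luminescence readout waits until I have moved or changed a tag and repeated these checks.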